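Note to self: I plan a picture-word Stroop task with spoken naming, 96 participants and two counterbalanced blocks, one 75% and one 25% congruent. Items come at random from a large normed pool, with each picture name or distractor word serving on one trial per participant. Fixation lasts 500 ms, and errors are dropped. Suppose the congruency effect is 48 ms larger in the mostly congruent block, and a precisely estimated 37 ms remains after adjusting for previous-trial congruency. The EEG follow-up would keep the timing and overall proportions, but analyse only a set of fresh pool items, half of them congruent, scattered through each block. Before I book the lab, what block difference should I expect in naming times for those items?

My first worry with a proportion congruency effect would be that people learn particular word and response pairings, which would not transfer to fresh items. But each name or distractor appears on only one trial per participant, so there were no pairings to learn. The original 48 ms was already measured on fresh items drawn randomly from this pool.

Does making the analysed set half congruent change anything? Participants cannot tell which trials belong to it, and an item seen once has no experienced proportion. If that set filled most of each block, it would dilute the manipulation, but I am holding the overall proportions at 75% and 25%. That caps the set at half the trials and requires more extreme fillers, while leaving the experienced sequence statistically the same. Analysing fewer trials costs precision without shrinking the expected effect.

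Timing could matter. A much longer fixation might let carryover from the last trial fade or disrupt a response rhythm, and a much shorter one might leave little time to prepare. I am keeping 500 ms, so I have no reason to expect either change. Learned rhythm could contribute to the effect, which limits any claim about attentional control, but it should carry over to these items too. Counterbalancing handles simple practice effects, and dropping errors is common to both experiments.

That leaves the choice between 48 and 37 ms. Scattered items will still follow congruent trials about three quarters of the time in one block and a quarter in the other. Balancing their own congruency does not balance their predecessors, so the sequential contribution should remain in the raw means.

I expect their congruency effect to be about 48 ms larger in the mostly congruent block, or about 37 ms after the same adjustment. I am confident of the direction and reasonably sure of the size, so I would book the lab, powering the smaller trial set for 37 ms.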